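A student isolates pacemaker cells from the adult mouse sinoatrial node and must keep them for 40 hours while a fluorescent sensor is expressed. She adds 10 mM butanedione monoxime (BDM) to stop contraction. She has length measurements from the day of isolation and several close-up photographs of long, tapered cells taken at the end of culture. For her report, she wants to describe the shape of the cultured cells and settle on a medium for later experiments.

**1. What should she expect across the whole dish?**

She should expect shorter cells and a smaller spindle-shaped fraction, much as if she had added no uncoupler. BDM suppresses contraction without reliably preserving shape. A handful of cells still look freshly isolated, so her close-ups cannot speak for the population.

**2. Which supplement should she choose?**

She should use 20 µM (S)-nitro-blebbistatin, which keeps both length and spindle fraction over this period, and wash it out before functional measurements. Regular blebbistatin at about 6.5 µM keeps length, but sacrifices a few spindles, and its autofluorescence interferes with FRET.

**3. How can she confirm the choice, given sparse evidence and mixed findings among laboratories?**

She should share each isolation among all three supplements and a drug-free control, imaging random wide fields at 0 and 40 hours. She needs midline length, cells per field and spindle percentage, calculated as 100 × elongated cells / all cells. Rounded cells belong in that denominator, and she should state whether her lengths include them.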